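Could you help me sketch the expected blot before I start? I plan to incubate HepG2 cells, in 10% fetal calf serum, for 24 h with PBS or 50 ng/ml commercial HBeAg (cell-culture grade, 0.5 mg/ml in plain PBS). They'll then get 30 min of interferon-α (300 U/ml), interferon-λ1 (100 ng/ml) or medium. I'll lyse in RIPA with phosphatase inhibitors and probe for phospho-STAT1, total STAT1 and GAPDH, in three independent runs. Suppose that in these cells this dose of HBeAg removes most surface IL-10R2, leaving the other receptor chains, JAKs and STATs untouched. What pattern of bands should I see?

I start from which receptor each interferon uses. Interferon-λ1 needs IFNLR1 paired with IL-10R2, whereas interferon-α uses IFNAR1 and IFNAR2. Both then signal through JAK1 and TYK2, so losing IL-10R2 should weaken only the λ1 response.

I wonder whether something else in the purchased protein, such as a preservative or endotoxin, could dampen signalling and lower the α band too. But going from 0.5 mg/ml to 50 ng/ml is a 10,000-fold dilution of a cell-culture-grade stock in plain PBS. Even at an assumed 1 endotoxin unit per microgram, the cells would see only 0.05 units/ml, and HepG2 cells respond poorly to endotoxin. That is very unlikely to alter the blot.

Could the remaining IL-10R2 carry a full response to a generous 100 ng/ml of λ1? That would require a large receptor reserve. Extra ligand cannot replace a missing chain, and IL-10R2 is recruited with low affinity, so losing most of it should mean fewer active complexes at 30 minutes. I would allow for a residual band, without expecting the signal to fall in exact proportion to receptor loss.

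So I would sketch six lanes. For phospho-STAT1 (Tyr701), both medium-only lanes are blank or very faint. Both interferon-α lanes show a strong band, often a doublet at about 91 and 84 kDa, of similar intensity with PBS and HBeAg. Interferon-λ1 after PBS gives a clear band, probably weaker than with α, while λ1 after HBeAg gives a markedly fainter one. Total STAT1 is even across all six lanes, since 30 minutes is too short for interferon to raise it, and GAPDH is even at about 36 kDa.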